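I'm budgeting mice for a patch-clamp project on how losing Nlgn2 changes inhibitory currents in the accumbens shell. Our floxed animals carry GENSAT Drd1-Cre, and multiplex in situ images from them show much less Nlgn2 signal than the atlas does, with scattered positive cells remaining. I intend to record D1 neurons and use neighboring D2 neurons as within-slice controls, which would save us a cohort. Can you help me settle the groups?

Budget for Cre-negative littermates and compare recordings within each cell type. Your intended controls may be depleted too, since this driver can silence a floxed gene in most shell D2 neurons. Evidence across alleles is lacking, so test yours first.

Repeat the hybridization with conditional, Cre-negative and germline-null tissue together, marking Drd1 and Drd2. Those scattered positives could be background, which can reach about a fifth of null cells. Using each type's positive fractions, estimate retention as (conditional − null) / (Cre-negative − null). Unless D2 retention is near 100%, don't attribute altered currents solely to D1 deletion.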